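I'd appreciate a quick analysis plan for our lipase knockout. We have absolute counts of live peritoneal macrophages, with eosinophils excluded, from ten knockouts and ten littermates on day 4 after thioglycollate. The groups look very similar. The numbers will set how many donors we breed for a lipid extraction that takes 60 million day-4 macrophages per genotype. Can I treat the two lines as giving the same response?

Most people would simply compare the day-4 counts, and that is the right choice here. Such counts can mislead when they are used to declare migration normal, because reduced entry and reduced exit might offset one another. That claim would call for a four-hour LPS-versus-vehicle exit test and a transwell assay. You are budgeting a harvest, however, and the number of recoverable cells is exactly what you measured. How quickly they came and went does not change it.

Take natural logs of the counts, with each mouse as one observation. Calculate the difference between genotypes and its Welch 95% confidence interval, then exponentiate to obtain the yield ratio. If that interval excludes any shortfall large enough to change your breeding, use one donor number for both lines. Otherwise, plan each separately.

Divide 60 million by a cautious yield per mouse, such as the lower confidence limit of the geometric mean, after allowing for your usual purification losses. Round up and add a spare or two for failed lavages. No further experiment is needed.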